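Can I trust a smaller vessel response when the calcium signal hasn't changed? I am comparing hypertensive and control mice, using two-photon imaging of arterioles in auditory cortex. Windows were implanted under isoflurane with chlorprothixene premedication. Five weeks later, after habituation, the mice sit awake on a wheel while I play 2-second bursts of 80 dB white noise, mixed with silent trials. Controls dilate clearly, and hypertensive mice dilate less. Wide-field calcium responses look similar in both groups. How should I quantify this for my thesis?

Analyse the recordings you have as ordinary percentage dilation, and compare the groups directly.

Weak dilation alongside normal calcium is a warning when mice are imaged under chlorprothixene. That sedative can nearly abolish arteriolar responses while wide-field neuronal signals look healthy. If animals cannot be awake, the remedy is about 1% isoflurane alone, which delays but preserves or enhances dilation, with blunting reported above roughly 1.5%. Your mice, however, received their drugs five weeks earlier and were recorded awake. Acute drug suppression does not explain your result, and adding anaesthesia would only alter the coupling you want to measure.

1. Confirm that each vessel is an arteriole within the sound-responsive area, for example with dual-wavelength intrinsic imaging.
2. Match resting size and depth between groups. Deeper segments tend to respond a few tenths of a second earlier.
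3. Apply the same movement exclusions to every mouse, because running also changes vessel diameter.
4. Choose one peak search window from your awake traces, and check that diameter recovers before the next sound.
5. Average the trials for each vessel, then calculate 100 × (peak diameter − baseline diameter) / baseline diameter.
6. Process silent trials identically, and confirm that control dilation clearly exceeds those fluctuations.
7. Compare groups with the mouse as the experimental unit. Report baseline diameter, onset time and peak time too, since a different resting calibre can change the percentage.

If the difference survives these steps, report it as reduced sound-evoked dilation in hypertensive mice, with similar wide-field neuronal responses.

Should you ever need sedation, bear in mind that the evidence on these drugs is limited and results vary between laboratories. Check your regimen first by comparing sound and silent trials in a few control animals.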